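A method that recognises its target by one trait can report nothing when the target turns up in another guise. Take RNA–DNA hybrids, often measured by how much signal the enzyme RNase H removes. Some survive when the neighbouring DNA strand folds up, probably because that fold is very stable, and so they go uncounted.

Or take software that matches RNA to its gene. In the microbes called diplonemids, dense RNA editing interrupts the match, and gene pieces come out too short. There's no shared chemistry here, only a shared way of undercounting.

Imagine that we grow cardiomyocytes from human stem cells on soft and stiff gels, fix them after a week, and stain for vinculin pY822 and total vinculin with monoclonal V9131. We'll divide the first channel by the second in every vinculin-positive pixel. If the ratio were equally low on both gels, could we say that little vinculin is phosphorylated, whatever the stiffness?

Ask who decides what counts as vinculin. One antibody does, just as one enzyme decided what was a hybrid and one program what was a match. If phosphorylated molecules elude it, their pixels never enter our calculation, and we could overlook both a large pool and its response.

In developing mouse heart, that pool exists: pY822 is mainly in cytoplasmic puncta that V9131 misses, perhaps owing to altered conformation. Phospho-signal needn't be contained in the total pattern. For our human cultures we can only suspect this, so withhold the conclusion and inspect the pY822 channel alone, in thin confocal planes through whole cells. Genuine puncta should fade with phosphatase or, more convincingly, be absent from non-phosphorylatable Y822F cells. If they pass, abandon the pixel ratio and compare background-subtracted pY822 across whole cardiomyocytes defined by alpha-actinin.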